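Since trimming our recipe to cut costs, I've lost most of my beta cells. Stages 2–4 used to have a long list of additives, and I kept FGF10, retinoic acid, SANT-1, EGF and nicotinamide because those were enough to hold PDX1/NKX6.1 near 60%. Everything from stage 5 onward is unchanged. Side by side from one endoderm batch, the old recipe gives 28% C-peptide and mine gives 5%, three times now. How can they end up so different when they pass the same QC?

PDX1/NKX6.1 doesn't report readiness to become endocrine. My best bet is that you dropped a BMP inhibitor, Noggin or LDN193189. Without one, the double-positive cells can carry an intestinal program and induce poorly, so compare CDX2 within that gate between recipes. Next would be a PKC activator such as TPB, then vitamin C.

From one endoderm batch, compare both recipes with yours plus each dropped candidate, and all three together, at the original doses and timings. Include 50 ng/mL Noggin throughout stages 2–4. LDN193189 at 100–200 nM is cheaper but may not be equivalent, and in stage 2 alone it can lower CDX2 without restoring yield. If none rescues it, return to the old recipe and remove additives one at a time.

Check NEUROD1 and NKX2.2 about three days into stage 5 and add that to your QC. Approve savings only on final C-peptide/NKX6.1, since CDX2 is just a warning sign.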